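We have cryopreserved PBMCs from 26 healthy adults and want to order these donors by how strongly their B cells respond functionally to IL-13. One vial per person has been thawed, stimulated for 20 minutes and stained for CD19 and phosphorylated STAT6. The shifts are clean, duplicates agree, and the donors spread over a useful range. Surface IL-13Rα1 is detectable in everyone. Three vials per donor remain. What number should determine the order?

Start with what produces the signal. A donor's B cells carry some amount F of full-length IL-13Rα1 and some amount T of IL-13Rα1-LOR1a, an isoform with a shortened cytoplasmic tail. The ratio T/F differs among people.

Both forms support STAT6 phosphorylation, so F and T both contribute to early pSTAT6. Both also contribute to surface staining. However, the short form induces many target genes weakly and antagonizes the long one, so later output rises with F and falls with T/F.

It follows that two donors with equal pSTAT6 can have very different functional responses, and more replicates cannot separate them. The score must come from a later event, such as CD23 expression.

Next-day CD23 reflects both cytokine action and whatever remains of the starting level. That level varies widely and falls quickly in culture, so the term to subtract must come from untreated cells cultured equally long. Among live B cells:

**Score = %CD23-positive with IL-13 − %CD23-positive without IL-13, both at 24 hours.**

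To obtain it:

1. Pilot several doses and 24 versus 48 hours on a few donors. If positivity saturates, reduce the dose or use background-subtracted median CD23 fluorescence.
2. Purify thawed B cells by negative selection and culture them with and without IL-13, using 20 ng/mL as the starting choice.
3. Fix a separate aliquot at 30 minutes for pSTAT6.
4. At about 24 hours, stain for viability, CD19 and CD23, save RNA, and rank by the score.
5. Plot the score against pSTAT6. Strong phosphorylation with little induction suggests a downstream defect, while failure of both may mean poor cells.
6. Repeat the extremes from another vial. For discordant donors, estimate T/F by isoform-specific RT-qPCR on the saved RNA, since the ratio shifts in culture.

Donor evidence for this model is limited, so let your plot show how much the rankings differ. The score is not an established predictor of IgE secretion or allergy.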